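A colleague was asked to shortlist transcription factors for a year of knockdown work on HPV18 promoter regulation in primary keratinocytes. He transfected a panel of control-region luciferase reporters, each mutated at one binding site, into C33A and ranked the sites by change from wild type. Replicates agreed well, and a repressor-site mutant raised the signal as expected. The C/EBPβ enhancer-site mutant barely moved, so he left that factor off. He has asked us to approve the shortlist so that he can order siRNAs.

The shortlist should wait, because this screen could not fairly assess C/EBPβ. Mutating its activating site is expected to do little in C33A even when it would reduce activity roughly 2.5- to 4-fold in keratinocytes, the cells this project concerns. One possible reason is that C33A expresses little or none of the SWI/SNF ATPases BRM and BRG1. Tight replicates do not address this, and the repressor control shows only that repression works.

We request the following before any factor is dropped.

1. Document BRM and BRG1 in C33A, HeLa and the keratinocytes, along with the proportions of activating (LAP) and inhibitory (LIP) C/EBPβ.

2. Retest the wild-type and mutant plasmids in all three. This is the essential revision. HeLa serves as the responsive reference, where about a fourfold reduction is likely, and the ranking should come from the keratinocytes.

3. Add an accepted activating-site mutant to show that each host can reveal lost activation. Please do not defend the original screen with LAP overexpression, since excess LAP raises promoter activity in C33A without showing that this site is used.

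4. Cover 25 to 200 ng of reporter per well in 96-well format, holding the normalizer steady. Score each mutant by its area under the normalized dose curve as a fraction of wild type in those cells.

5. Size each comparison from its own pilot. With s as the standard deviation of log2 ratios and d as the smallest log2 change worth shortlisting, about 8(s/d)² + 2 independent experiments give 80% power at two-sided 5%. Declare a site inactive in a host only when the 90% confidence interval falls within an equivalence margin agreed beforehand.

6. Verify in vitro that the mutation eliminates binding. If it does, and the plasmids differ in responsive cells, record the C33A result as cell-type dependence. Restore C/EBPβ to the list if its site matters in keratinocytes.

The literature here is sparse and mixed, so the retest should determine the decision. The effect sizes above should not be assumed for the panel's other factors or for intact viral genomes.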